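An immunologist would naturally assume that one protein fragment is negligible among the thousands a cell displays. Yet rapidly degrading an abundant protein with a tightly binding fragment can raise the total amount of its display molecule, probably because fragments are in short supply. Divide by that total, and you understate the response.

An enzymologist meets something similar with drugs that trap topoisomerases on broken DNA. The half-maximal dose is defined against each enzyme's own maximum, so a resistant variant whose maximum has collapsed can still look sensitive. In both cases, the yardstick changes with the thing being tested.

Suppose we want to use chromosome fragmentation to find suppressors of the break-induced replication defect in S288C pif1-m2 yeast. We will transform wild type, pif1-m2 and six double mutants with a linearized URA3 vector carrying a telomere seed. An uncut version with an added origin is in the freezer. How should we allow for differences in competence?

Whatever we choose becomes a divisor, and the handy candidate shares sequence with the test material. A reference that feels the experimental variable writes its own response into every ratio. Our equivalent of the display total, or the enzyme's maximum, is the control colony count. Pif1 acts on telomeric DNA, so that count could fall, inflating the mutant's efficiency and leaving little apparent defect to suppress.

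What analogy cannot tell you is how badly it can fail. A seed-bearing circle can give no transformants in pif1-m2, although it needs no repair. The seed is probably responsible, but that is untested. Reporting the counts separately won't recover a measure of competence, so choose a URA3 CEN/ARS plasmid without telomeric sequence. Give portions of each cell preparation 100 ng of either this or the linear vector, and divide linear by control colonies, correcting for the fractions plated. Do this for wild type too, because changing the control shifts the efficiencies.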